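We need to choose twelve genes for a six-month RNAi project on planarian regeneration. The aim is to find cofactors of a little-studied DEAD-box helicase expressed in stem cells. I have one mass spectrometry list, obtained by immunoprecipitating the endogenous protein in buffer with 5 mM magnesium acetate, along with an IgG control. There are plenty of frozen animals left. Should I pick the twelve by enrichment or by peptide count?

Broaden the list before ranking it, because cofactors released during ATP turnover may be missing. Repeat the endogenous pull-down with 1 mM EDTA instead of magnesium throughout, adding no ATP. This may stall release, though few helicases have been tested, so run your original buffer alongside. Include magnesium with ATP or AMP-PNP too, as nucleotide brings some cofactors on and drives others off.

Don't substitute an untested motif II E→Q bait, which can grip RNA yet lose proteins. Rank by enrichment over matched IgG within each condition, and choose your twelve from reciprocally confirmed hits across conditions.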